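A chemical can look nearly harmless in a DNA break assay simply because the controls are already damaged. Repair inhibitors, added to expose lesions, themselves raise breaks in differentiated airway cultures, which are unusually susceptible for unknown reasons. Whenever preparing a baseline generates signal, real effects become harder to see.

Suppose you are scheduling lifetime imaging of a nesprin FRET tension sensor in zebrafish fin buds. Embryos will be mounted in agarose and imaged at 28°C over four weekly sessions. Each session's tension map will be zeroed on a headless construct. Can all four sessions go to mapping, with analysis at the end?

This baseline is also manufactured, and may carry signal of its own. Truncation corresponds to the inhibitors, and longer lifetime to extra breaks. Two truncated envelope controls exceed their sensors' lifetimes in mouse embryos. If fish behave similarly, which needs testing, a month's maps would show negative tension. A truncation cannot be titrated like a drug, so reserve the first session for validation.

1. Image sensor, headless and donor-only embryos. The last should read longest.
2. Estimate any fast decay component field-wide, and exclude it as probable autofluorescence.
3. Check that the control localises like the sensor and is steady across regions.
4. Compare Rho-kinase inhibitor with vehicle.
5. Zero on the control only if it passes those checks, reads shorter, and is approached by the relaxed sensor. Otherwise, map relative differences within a sensor shown to respond.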